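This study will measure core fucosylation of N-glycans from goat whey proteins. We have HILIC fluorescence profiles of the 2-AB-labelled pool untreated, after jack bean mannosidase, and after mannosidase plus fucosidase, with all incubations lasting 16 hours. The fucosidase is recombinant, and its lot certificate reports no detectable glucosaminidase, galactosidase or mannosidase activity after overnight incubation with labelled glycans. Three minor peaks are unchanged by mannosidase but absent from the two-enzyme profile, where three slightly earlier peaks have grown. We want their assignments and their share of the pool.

The fucosidase is a recombinant lot shown to lack glucosaminidase over an incubation like ours. Peak loss in a combined digest can mislead with bovine kidney fucosidase, which may carry up to about 0.2% of that activity. The contaminant can apparently uncap minor GlcNAc-terminated glycans overnight and leave them open to mannosidase, so those losses need a separate glucosaminidase digest and a mass check. Our two digests differ only in fucosidase activity. We will therefore read the losses as fucose removal and follow the ordinary procedure.

1. We will calibrate each run against a 2-AB dextran ladder and convert retention times to glucose units (GU).

2. We will integrate all three profiles with the same baseline settings and express each peak as a percentage of total glycan area.

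3. We will pair each lost peak with its product. Removal of core fucose should move it about 0.5 GU earlier, and the product should gain roughly the area that the parent lost. The mannosidase-only profile will be the reference for that gain.

4. We will assign parents that meet these conditions as core-fucosylated and compare parent and product GU with reference values to propose the underlying glycans. Their resistance to mannosidase will be attributed to capped arms, since core fucose does not protect mannose.

5. We will calculate their share as 100 times the summed area of the assigned peaks divided by total glycan area, taking both from the untreated profile.

6. We will report this share as the contribution of these three peaks. Any fucosylated glycan with exposed mannose would already have moved with mannosidase alone, so its trimmed product will be followed in the same way before we quote a total for the pool.

No additional digest or enzyme lot test is needed for these assignments.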